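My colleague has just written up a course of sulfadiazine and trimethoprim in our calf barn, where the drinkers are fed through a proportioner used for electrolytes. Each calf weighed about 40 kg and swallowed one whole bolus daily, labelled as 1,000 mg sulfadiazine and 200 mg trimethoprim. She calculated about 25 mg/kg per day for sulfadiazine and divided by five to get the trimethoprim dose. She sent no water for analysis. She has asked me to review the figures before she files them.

Start by establishing how the drugs got into the calves, because that decides whether the label ratio can be used. Here they were swallowed together in an intact bolus, and her approach is correct.

Had the antibiotics gone into the proportioner's stock tank, I would have asked for both to be assayed at the drinkers. On that route, trimethoprim can largely drop out while the sulfonamide comes through. This proportioner carried electrolytes, so its performance has no bearing on either antibiotic dose.

I repeated her arithmetic using daily dose = milligrams per bolus × boluses per day ÷ body weight. Sulfadiazine comes to 1,000 × 1 ÷ 40 = 25 mg/kg, and trimethoprim comes to 200 × 1 ÷ 40 = 5 mg/kg. Both agree with her figures. For individual records, she can substitute each calf's own weight, and for course totals she can multiply by the days treated.

The report should describe these as administered oral doses based on labelled content. Water analysis would add nothing to them, and I am happy for her to file it.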